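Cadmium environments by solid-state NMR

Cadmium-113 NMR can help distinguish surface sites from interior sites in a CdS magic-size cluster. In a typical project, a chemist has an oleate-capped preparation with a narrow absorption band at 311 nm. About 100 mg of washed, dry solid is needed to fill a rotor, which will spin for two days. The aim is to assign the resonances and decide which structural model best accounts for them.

Synthesize this sample with phenylacetate as its ligand from the outset. Isolating oleate clusters can produce ordinary quantum dots, whose resonances could be misassigned to the cluster interior. The benefit is unquantified and not seen consistently across laboratories, so verify that washing and drying leave the absorption spectrum unchanged.

Regulate temperature during drying, storage and acquisition as well. Spinning warms the rotor, and solid clusters can become the 322 nm isomer at 50 °C, reverting at 15 °C. Keep this sample cool, and remeasure its absorption immediately after unpacking.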